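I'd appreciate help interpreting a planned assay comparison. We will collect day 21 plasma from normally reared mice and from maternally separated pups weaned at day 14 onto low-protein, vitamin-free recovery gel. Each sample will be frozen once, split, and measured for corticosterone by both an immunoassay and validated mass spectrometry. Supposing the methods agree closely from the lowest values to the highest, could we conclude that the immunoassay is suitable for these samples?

One group gets a stripped-down diet, and a dietary deficit is easily misread as an effect of treatment. It may well contribute here. Such gels lower weight and raise corticosterone, possibly through malnutrition, whereas separated pups on moistened chow stay near control values. That would matter if you were attributing the rise to separation or predicting its size on chow.

Your comparison, however, is between two measurements of the same plasma. Whatever raised the hormone, both methods face the same concentration.

So yes, close agreement would support using the immunoassay for these samples over that range. Go ahead with the usual plot of paired differences against their means. You need no additional diet group.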